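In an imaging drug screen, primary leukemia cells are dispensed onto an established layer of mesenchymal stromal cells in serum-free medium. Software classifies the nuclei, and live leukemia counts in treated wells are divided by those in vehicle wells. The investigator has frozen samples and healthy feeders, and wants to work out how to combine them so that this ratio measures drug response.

Suspend the leukemia cells in freshly centrifuged screening medium conditioned on stroma for three days.

The reason is that each count equals the cells present times the fraction recognized. That fraction cancels in the ratio only if it is constant. Adding leukemia cells in fresh medium can detach stroma into clumps, making recognition vary between wells. Conditioning reduces detachment without evidently altering drug responses.

Gently adding V/2 of suspension to the existing volume V gives the required one third conditioned medium. Evidence is limited, so check several samples in both media.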